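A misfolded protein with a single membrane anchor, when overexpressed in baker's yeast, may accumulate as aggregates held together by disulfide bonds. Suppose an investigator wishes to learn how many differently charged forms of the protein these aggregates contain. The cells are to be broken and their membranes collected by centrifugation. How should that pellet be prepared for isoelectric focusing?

Dissolve the membranes directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Provided the DTT is present, the aggregates dissolve almost completely. It is tempting to clean the pellet first, as one would bacterial inclusion bodies. For certain proteins of this class, however, washing with 1% Triton X-100, including a high-salt step, produces larger aggregates that resist this same buffer. The target is then discarded with the final pellet and seems inherently insoluble. Accept the extra host protein in unwashed membranes or, if cleaning is unavoidable, wash without detergent.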